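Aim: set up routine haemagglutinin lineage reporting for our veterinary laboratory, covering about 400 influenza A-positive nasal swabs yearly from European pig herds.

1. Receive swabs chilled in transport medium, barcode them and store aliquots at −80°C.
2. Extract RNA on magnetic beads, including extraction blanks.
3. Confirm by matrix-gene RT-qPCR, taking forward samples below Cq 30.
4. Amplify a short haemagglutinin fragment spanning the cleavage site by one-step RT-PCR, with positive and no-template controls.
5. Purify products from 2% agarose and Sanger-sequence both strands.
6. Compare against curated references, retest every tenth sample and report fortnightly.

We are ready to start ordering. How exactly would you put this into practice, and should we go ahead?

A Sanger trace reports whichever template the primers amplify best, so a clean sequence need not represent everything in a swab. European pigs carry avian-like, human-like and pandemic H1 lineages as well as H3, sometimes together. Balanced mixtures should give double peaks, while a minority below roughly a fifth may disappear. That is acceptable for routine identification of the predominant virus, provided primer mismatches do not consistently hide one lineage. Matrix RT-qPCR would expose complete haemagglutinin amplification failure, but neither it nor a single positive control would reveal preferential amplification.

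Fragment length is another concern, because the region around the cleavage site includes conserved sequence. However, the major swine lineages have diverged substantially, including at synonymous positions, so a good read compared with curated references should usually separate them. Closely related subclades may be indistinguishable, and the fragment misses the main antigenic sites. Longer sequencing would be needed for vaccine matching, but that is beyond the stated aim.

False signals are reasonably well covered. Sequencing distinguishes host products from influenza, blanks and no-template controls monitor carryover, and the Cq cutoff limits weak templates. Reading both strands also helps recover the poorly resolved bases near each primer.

All of this assumes that there is a product to sequence, so which primers will step 4 use? None are specified. A universal cleavage-site pair is the convenient choice, but such assays mainly serve avian influenza work. The synonymous differences that distinguish swine lineages can also fall under the primers, and a few near a 3′ end can stop amplification however short the fragment or low the matrix Cq. The risk therefore extends beyond a hidden partner in a mixture to whole lineages giving no band. If those lineages are common, much of the year's 400 swabs would go untyped. Seeing the failures would not recover them, and retesting with the same primers would probably fail again.

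Coverage should therefore be built into the order. Go ahead, but design one pair each for avian-like H1, human-like H1, pandemic H1 and H3 from recent European swine alignments, spanning roughly 200 bases with closely matched 3′ ends. Pool them at about 0.2 µM per primer in the one-step reaction. Buy in bulk once a small pilot shows that the pool types known swabs of all four lineages up to about Cq 30, then report the predominant broad lineage fortnightly.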